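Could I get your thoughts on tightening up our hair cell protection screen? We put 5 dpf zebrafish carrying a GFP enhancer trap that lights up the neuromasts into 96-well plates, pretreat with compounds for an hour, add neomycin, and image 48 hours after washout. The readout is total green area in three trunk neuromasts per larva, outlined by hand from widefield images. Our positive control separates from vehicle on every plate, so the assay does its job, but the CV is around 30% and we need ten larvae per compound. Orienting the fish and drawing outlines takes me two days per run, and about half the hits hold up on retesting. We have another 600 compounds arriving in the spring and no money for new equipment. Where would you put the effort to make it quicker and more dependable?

I'd image earlier. Hair cells regenerate substantially within 48 hours, so your readout mixes protection with regrowth, which probably costs you both signal and reproducibility.

1. Compare your current timing with imaging an hour after washout, using one control plate and 200 µM neomycin for 30 minutes.
2. Check that your GFP is specific to hair cells, since labelled support cells would mask loss. Otherwise use DASPEI, remembering that transduction blockers can reduce dye uptake.
3. Replace outlining with a fixed-threshold Fiji macro, or score ten neuromasts from 0 to 2, blinded, which needs little orienting.
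4. If Z′ improves, screen with three or four larvae per compound, then retest hits as a dose series on another clutch.

Before spring, validate on old hits, including those that failed retesting.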